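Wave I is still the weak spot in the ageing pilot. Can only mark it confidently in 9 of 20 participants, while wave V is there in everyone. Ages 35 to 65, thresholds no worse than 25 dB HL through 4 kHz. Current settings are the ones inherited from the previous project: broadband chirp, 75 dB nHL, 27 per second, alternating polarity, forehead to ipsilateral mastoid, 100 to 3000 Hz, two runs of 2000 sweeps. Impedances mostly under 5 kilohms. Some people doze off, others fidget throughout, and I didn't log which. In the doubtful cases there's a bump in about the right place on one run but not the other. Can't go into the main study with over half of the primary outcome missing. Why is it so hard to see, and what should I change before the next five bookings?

My best bet is the settings, which favour wave V. The fast rate reduces wave I, and the mastoid picks it up weakly. A loud chirp does little for it, probably because its early low frequencies disturb the cochlear base, where wave I mostly arises. Age shrinks it further, so fidgeting can bury what remains.

For the next five bookings, I would change these together:

1. Use a 100 µs click at 85 to 90 dB nHL through inserts, within comfort and your approved limits.
2. Slow to 11.1 per second, keeping your polarity and filters.
3. Replace the mastoid electrode with a gold foil tiptrode, which sits closer to the nerve. Gently clean the canal and balance impedances within 2 kilohms.
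4. Collect two runs of 4000 accepted sweeps, about 12 minutes plus rejections, rejecting at around ±25 µV.
5. Recline people with neck support, encourage sleep, and log their state and residual noise.

Beforehand, subtract one run from the other in your existing data. Larger differences in the doubtful cases point to noise, while similar ones point to a small response. Rebooking two or three of those people would be the best test.

If wave I still won't repeat at about 1.5 to 2 ms, move to a tympanic membrane electrode. Fix your marking rule before the main study, and retain quiet recordings without a peak as below detection, since dropping them could hide the ageing effect.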